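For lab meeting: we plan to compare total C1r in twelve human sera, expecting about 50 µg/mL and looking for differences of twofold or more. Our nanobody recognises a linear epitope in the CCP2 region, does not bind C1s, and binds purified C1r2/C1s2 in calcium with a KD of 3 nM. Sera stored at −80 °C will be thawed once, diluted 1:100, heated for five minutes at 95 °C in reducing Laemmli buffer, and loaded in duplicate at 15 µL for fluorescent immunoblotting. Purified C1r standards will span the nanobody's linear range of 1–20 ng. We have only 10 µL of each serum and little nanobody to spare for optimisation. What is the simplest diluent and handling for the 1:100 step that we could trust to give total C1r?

Will 1:100 put me in range? At 50 µg/mL, the diluted serum contains 0.5 ng/µL, and 15 µL delivers 7.5 ng. Twofold changes give 3.75 and 15 ng, both within the standards, provided 1:100 is the final dilution including sample buffer.

Could I lose C1r on the tube wall? Assuming 70 mg/mL total serum protein, I still have 70 ÷ 100 = 0.7 mg/mL after dilution. Even severalfold less would be adequate carrier, so I gain nothing from adding BSA.

Do I need calcium, given how the affinity was measured? Calcium holds the C1r/C1s complex together, but hot SDS and reductant dismantle it anyway. My epitope is linear and lies outside the calcium-binding CUB and EGF domains, so I have no reason to preserve the complex.

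Could C1r activate and become hidden by C1 inhibitor? This is my most serious concern, because their covalent complex can survive SDS. However, the inhibitor attaches to the catalytic light chain, whereas CCP2 lies in the heavy chain, and reduction separates the two. I should therefore find the epitope in proenzyme at roughly 90 kDa or free heavy chain near 57 kDa. Activation moves signal between bands without removing it, and no diluent can reverse activation that has already happened.

Could albumin interfere with that lower band? Assuming 40 mg/mL in serum, I load 0.4 µg/µL × 15 µL = 6 µg. That might distort a neighbouring band, but I doubt it would create a twofold difference between similarly loaded sera.

Is an intermediate buffer doing anything useful, then? I cannot see that it is, and direct denaturation leaves less opportunity for further activation.

I would add 2 µL of freshly thawed serum directly to 198 µL of 1× reducing Laemmli buffer, mix, heat promptly as planned and load the duplicates. My one precaution is to sum the proenzyme and heavy-chain signals in both samples and standards. I am fairly confident this will resolve twofold differences in total C1r without spending nanobody on diluent trials.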